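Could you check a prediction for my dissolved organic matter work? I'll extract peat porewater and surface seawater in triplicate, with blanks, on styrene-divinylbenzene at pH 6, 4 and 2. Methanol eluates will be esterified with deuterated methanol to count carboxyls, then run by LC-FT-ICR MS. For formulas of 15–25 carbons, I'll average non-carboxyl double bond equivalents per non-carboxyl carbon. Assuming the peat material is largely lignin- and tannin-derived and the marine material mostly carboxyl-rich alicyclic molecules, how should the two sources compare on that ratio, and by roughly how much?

Let's write the ratio as (DBE − n)/(C − n), where DBE is double bond equivalents and n counts carboxyls. A lignin-like C20H22O8 with two carboxyls gives 8/18, or 0.44, and a tannin-like C20H16O10 with two gives 0.61. An alicyclic C20H28O9 with three or four gives 0.24 or 0.19.

Now we follow those molecules onto the resin. At pH 6, many ionized polyacids pass through, while pH 2 retains far more. Some large tannins stay behind on elution, and electrospray favors certain acids. These losses trim each population and may narrow the gap, but they are unlikely to make aromatic and alicyclic material look alike, provided we compare at matching pH.

Next comes labeling. Hindered carboxyls may react incompletely, and storage in ordinary methanol can create unlabeled esters, so we could undercount n. Missing one carboxyl moves our marine example from 0.24 to 0.28, and moves peat upward too. Against a gap of about 0.25, that is small.

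Finally we average, and we might worry that one source simply contains smaller molecules. The explicit size dependence comes from the constant 1 in the DBE formula, which contributes about 0.08 with 13 non-carboxyl carbons and 0.04 with 23. Even with the sources at opposite ends of our window, that accounts for only about 0.04, and their distributions should largely overlap.

So we expect peat to be clearly higher, roughly 0.4–0.6 against 0.2–0.3 for seawater, or about twofold. The exact values will shift with extraction pH, but the ordering should hold at all three, reflecting aromatic rings in peat and more saturated skeletons in the marine material.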